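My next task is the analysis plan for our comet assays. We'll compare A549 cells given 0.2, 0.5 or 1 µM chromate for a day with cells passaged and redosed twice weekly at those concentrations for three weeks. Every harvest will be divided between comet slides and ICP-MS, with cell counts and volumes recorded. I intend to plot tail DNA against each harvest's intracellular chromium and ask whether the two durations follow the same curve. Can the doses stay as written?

Equal doses would trouble me if I were treating them as equal internal levels, since weeks of passage at 1 µM leave A549 cells with around a third of their one-day chromium. Here, though, every point gets its own chromium measurement, and I infer nothing from dose or duration. A sample holding less simply sits further left on the plot. I'll calculate chromium amount / (cell count × mean cell volume) for each harvest and compare the curves where their ranges overlap. The doses stay as written.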